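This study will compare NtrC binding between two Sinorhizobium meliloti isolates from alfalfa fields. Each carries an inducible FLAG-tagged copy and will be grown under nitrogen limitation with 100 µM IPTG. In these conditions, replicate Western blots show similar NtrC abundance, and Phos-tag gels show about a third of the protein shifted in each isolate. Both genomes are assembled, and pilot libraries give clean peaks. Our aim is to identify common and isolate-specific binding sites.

Analysis will use the single planned dose. Two doses become useful when unequal phosphorylation could conceal shared sites in either strain, but these isolates match in both phosphorylated fraction and abundance.

We will call replicated peaks against untagged and uninduced controls using identical thresholds, then compare enrichment at each promoter and non-promoter site. Apparent absences will be rechecked at a relaxed cutoff and examined for sequence differences. Because findings on phosphorylation effects vary among laboratories and may not generalize, the analyst should confirm that enrichment broadly agrees over identical DNA.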